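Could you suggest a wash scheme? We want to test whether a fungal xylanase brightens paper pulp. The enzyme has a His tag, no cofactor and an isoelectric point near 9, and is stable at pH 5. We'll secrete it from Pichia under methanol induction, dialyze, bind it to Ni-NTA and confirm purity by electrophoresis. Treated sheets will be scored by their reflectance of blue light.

Your final measurement responds to color, while your quality check responds to protein. That leaves room for a colored substance to attach itself to the product, escape the washes and be dosed unnoticed into the experiment.

Methanol-induced Pichia supplies a candidate, a yellow pigment that remains on secreted nanobodies despite imidazole and high salt, even when they look pure on a gel. If your enzyme carries it and leaves some on the fibers, the sheets could reflect less blue light, and you would underrate the brightening. That is only a suspicion for a xylanase, so begin with two small columns.

Wash both with 20 column volumes of 20 mM imidazole in 20 mM Tris, 150 mM NaCl, pH 8.0. Give one a further 20 volumes of buffer with 1% lauryldimethylamine N-oxide (LDAO), then 30 of buffer only. This frees nanobodies of pigment without noticeable protein loss, and Triton X-100 is no substitute, having no effect. Elute with 300 mM imidazole, and compare yield, activity and absorbance from 350 to 500 nm at matched concentrations. If the untreated enzyme doesn't absorb there, omit the detergent. If LDAO harms it, try cation exchange at pH 5. If LDAO clears the color and spares the enzyme, use it for the whole batch.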